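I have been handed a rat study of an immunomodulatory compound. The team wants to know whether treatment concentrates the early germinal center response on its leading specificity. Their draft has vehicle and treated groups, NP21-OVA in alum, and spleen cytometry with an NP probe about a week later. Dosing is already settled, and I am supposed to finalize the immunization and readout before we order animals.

What would a positive result look like? The leader would gain at a rival's expense. With 21 haptens per carrier, I expect avidity to have all but removed the OVA-specific rival in the vehicle group already. An active compound could look inert, and an NP stain alone wouldn't tell me why.

So my first job is finding lower densities at which both populations survive. Roughly 3 and 9 NP per OVA are starting guesses. They come from limited mouse genetics work, and I can't assume that rats switch at the same point. I'll make a series and pilot it in untreated rats, staining germinal center cells with NP and OVA probes. I need one batch where OVA leads and another where NP leads.

Then I'll run vehicle and compound with each batch. For every rat, I'll divide the frequency of whichever specificity led in the pilot by the other, keeping the raw frequencies and germinal center size alongside. True focusing should increase both ratios. If NP gains regardless of batch, I'll suspect something antigen-specific. I also need an ELISA to confirm that coupling hasn't hidden OVA epitopes.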